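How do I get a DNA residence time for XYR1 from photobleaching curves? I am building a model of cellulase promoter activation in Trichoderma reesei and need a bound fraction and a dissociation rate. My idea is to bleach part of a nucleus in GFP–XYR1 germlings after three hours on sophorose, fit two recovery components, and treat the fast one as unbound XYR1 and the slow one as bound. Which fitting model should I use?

Three hours on sophorose is the detail to deal with before any fit. By then, non-denaturing extracts of these germlings contain less full-length GFP–XYR1 and more GFP-sized material than at one hour, though the nuclei are described as very bright. A likely reason is that cells destroy XYR1 and leave its GFP. If that GFP is nuclear, it would join your fast component, lower the apparent bound fraction and possibly distort the fitted rate. However, the breakage might happen in vacuoles or during extraction and leave your curves unaffected.

Image cultures at one and three hours and harvest them at once. Lyse half of each sample your usual way and half immediately in hot SDS. Run them side by side on an anti-GFP blot that resolves the fusion from 27 kDa GFP.

If the denatured samples are mainly full length at both times, go on to fit a diffusion and binding model. If they contain prominent fragments, report the curves as GFP recovery and keep the fitted constants out of your promoter model.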